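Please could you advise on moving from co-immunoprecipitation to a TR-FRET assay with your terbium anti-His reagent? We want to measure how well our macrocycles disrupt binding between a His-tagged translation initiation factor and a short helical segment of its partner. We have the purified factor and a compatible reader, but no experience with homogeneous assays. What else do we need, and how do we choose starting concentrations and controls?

The main thing you need is the helical peptide carrying an acceptor dye. Fluorescein pairs well with terbium, and 1 mg at 95% purity is plenty, labeled through a spacer away from the binding face. Also get unlabeled peptide, a nonbinding mutant and white low-volume 384-well plates.

1. Start with 20 µL wells in 25 mM HEPES at pH 7.5, 150 mM NaCl, 0.01% Tween-20 and 0.1% BSA. Remove residual imidazole from the protein.
2. Hold the terbium reagent near 1 to 2 nM, or as its datasheet directs. Cross-titrate factor from 1 to 30 nM against tracer from 1 nM to 1 µM. Excess factor saturates the reagent and lowers the signal.
3. Excite near 340 nm, with a 100 µs delay and 200 µs integration, and calculate the 520/490 nm emission ratio. Read at one and three hours to check equilibration.
4. Subtract no-factor wells at every tracer concentration, since free acceptor adds background. Choose tracer near its Kd and the lowest factor concentration giving about a threefold window.
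5. Titrate macrocycles in threefold steps from 30 µM at a constant 1% DMSO. Include vehicle, mutant peptide and excess unlabeled peptide, aiming for Z′ above 0.5.

Watch the donor channel for quenching, and counterscreen with a fluorescein-labeled His peptide to catch detection artifacts. If your best macrocycles all give IC50s near the factor concentration, lower the protein or raise the tracer to separate them.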